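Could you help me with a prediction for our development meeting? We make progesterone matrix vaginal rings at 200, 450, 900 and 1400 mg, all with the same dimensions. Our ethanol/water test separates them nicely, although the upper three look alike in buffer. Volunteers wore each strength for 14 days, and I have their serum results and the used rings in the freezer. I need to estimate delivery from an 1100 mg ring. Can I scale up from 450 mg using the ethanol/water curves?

That would probably overestimate it substantially, and your buffer curves are the warning. The vagina contains less than a millilitre of fluid. If progesterone saturates it, the ring can release only as fast as dissolved drug is carried away. Further loading adds almost nothing, although ethanol/water still separates the strengths.

Start with the freezer. Extract the used rings and calculate loading minus residual drug. Look for rings that kept most of their progesterone and lost far less than in ethanol/water. If the 900 and 1400 mg rings lost about the same mass, that mass is your provisional answer for 1100 mg. You need this confirmation because buffer in a closed vessel can saturate when the body does not.

Then build the full prediction.

1. Describe each ethanol/water curve by P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)). P0 is the burst, A is the fast pool, and B is the rest of the loading. Include samples from the first eight hours.
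2. Hold those amounts fixed and substitute α/(1 + γ) and β/(1 + γ). Adjust γ until day-14 release equals the mean loss from worn rings.
3. Obtain four values of γ, one per strength. This matters most, as a common value would carry the laboratory differences straight into your predictions.
4. Fit γ against loading, perhaps with a quadratic, and apply the 1100 mg value to that strength's sink curve. Stay between 200 and 1400 mg.
5. Use the slowed release rate as input to a population pharmacokinetic model. Give burst and sustained release separate absorption rates, let γ vary log-normally, and fit serum levels and individual ring losses jointly.
6. Leave out 900 mg, refit and predict it, aiming for area under the curve and peak within 10%.

This approach has little validation, and saturation is an inferred explanation, so take that last check seriously, especially for peaks. Keep ethanol/water for batch control.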